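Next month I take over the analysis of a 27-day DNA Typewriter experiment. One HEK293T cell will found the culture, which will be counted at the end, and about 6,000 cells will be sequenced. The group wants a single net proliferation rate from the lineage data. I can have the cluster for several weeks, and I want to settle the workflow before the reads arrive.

Each tape fills one position after another, and daughters inherit whatever was written before they separated. Shared early insertions tell me who is related, while the amount of later editing tells me roughly when they split. The growth model reads those split times, so everything rests on how I assign them.

With 6,000 cells, it would be convenient to cluster by UPGMA and ask SciPhy just for dates. For Typewriter in HEK293T, though, that shortcut makes constant-rate growth more than twice as fast. A joint run on all the cells might never converge, so I'll draw 1,000 at random and allow two weeks.

In BEAST 2, SciPhy will explore topology and times at once, with an editing rate for each tape, unequal insertion probabilities and the origin held at day 27 before harvest. I'll also infer the sampling fraction. Setting it to 1,000 over the count would cost about a sixth of the rate.

If the cluster falls through, I'll scale an order-aware UPGMA tree by 27/root height and fit birth, death and sampling to that. I'll deliver r, birth minus death, after checking exp(27r) against the count and ln(2)/r against known doubling times.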